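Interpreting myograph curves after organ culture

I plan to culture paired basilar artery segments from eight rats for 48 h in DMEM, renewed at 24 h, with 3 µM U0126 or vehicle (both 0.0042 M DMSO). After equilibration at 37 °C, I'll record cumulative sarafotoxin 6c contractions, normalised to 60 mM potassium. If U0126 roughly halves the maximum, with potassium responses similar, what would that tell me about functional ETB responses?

Let's start with the amounts. Our 0.0042 M DMSO is about 0.03% by volume, low and matched between arms. Could the inhibitor run out? Each millilitre supplies 3 nmol U0126, against roughly picomoles of MEK at most in a segment. The concentration is some fortyfold above the enzyme IC50, and we renew it daily, so depletion is unlikely, although cellular inhibition may be incomplete.

Next we compare timescales. Contractile ETB responses develop over many hours to days in culture, and we have inhibitor present throughout. Could leftover drug suppress contraction acutely? U0126 is reversible and the wall is only tens of micrometres thick, so a typical hour of equilibration with drug-free washes should remove most of it. ETB desensitisation during cumulative dosing can trim the maximum, but with matched timing it would have to differ greatly between arms to create a twofold gap.

With similar potassium responses, we have a stable denominator and no sign of general muscle damage. We can therefore conclude that U0126 during culture roughly halves maximal ETB-mediated contraction, consistent with MEK/ERK signalling contributing to its culture-induced upregulation. The curves alone don't distinguish fewer receptors from weaker coupling.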